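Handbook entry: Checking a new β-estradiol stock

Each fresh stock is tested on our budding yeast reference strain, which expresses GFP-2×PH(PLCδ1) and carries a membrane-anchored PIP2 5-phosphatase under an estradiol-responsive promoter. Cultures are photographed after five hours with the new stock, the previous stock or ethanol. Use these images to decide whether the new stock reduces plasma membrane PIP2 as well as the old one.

1. Identify how the compound acts. PIP2 binders can leave labeling intact, probably because the reporter outcompetes them, so testing them can require partial PIP2 depletion beforehand. Estradiol induces an enzyme that destroys the lipid, so the ordinary comparison applies.
2. Count membrane-labeled cells among more than 100 per condition, in three independent runs, to capture variation between cultures.
3. Subtract each stock's percentage from the ethanol value, because that drop reflects PIP2 loss.
4. Accept the new stock if both give a similar, clear drop, which indicates comparable activity.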